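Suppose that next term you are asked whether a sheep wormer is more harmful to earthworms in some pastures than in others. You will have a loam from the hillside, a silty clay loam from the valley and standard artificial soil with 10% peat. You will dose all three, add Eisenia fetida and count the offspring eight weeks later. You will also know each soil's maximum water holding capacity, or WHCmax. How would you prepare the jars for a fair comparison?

Bring all three soils to the same suction, pF 1.6, which is −40 hectopascals. Your manual says 40–60% of WHCmax, but that describes how much water is present. How tightly it is held depends on the pores. At 60%, suction in the valley soil could be tens of times that in the artificial soil, so you would be changing two things at once.

Pack three samples of each soil just like your jars. Measure dry bulk density and retention from pF 0 to 2.5 or beyond, and fit a van Genuchten curve. Read off volumetric water at pF 1.6, multiply by water's density and divide by bulk density. That is your water per gram of dry soil. Dose first, then top up jar by jar, counting all water already there.

Expect about 55% of WHCmax in artificial soil and perhaps 65–80% in the pasture soils. Your controls will be valid at this suction. Whether they breed better than at 60% remains open. You are after comparable water availability, so go above 60% wherever the curve tells you to.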